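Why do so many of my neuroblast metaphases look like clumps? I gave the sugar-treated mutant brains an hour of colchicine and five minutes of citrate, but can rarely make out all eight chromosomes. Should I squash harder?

Don't squash harder yet, as any sideways movement can tear chromosomes and mimic breaks. My best bet is too little swelling. Try 8 to 10 minutes in fresh 0.5% sodium citrate, rinsing the brains in it first so that sugary medium doesn't carry over. Much longer can separate the sister chromatids.

The next suspect is fixation or too much material under the coverslip. Fix for about 20 seconds in fresh methanol, acetic acid and water (11:11:2), then soften for two minutes in a small drop of 45% acetic acid. Remove the discs, use one or two brains per slide, and press straight down through blotting paper.

To tell these apart, look at the whole slide. Flat interphase nuclei beside crowded metaphases suggest poor swelling, whereas thick tissue at several focal depths points to the squash. If the chromosomes are very stubby, cut the colchicine to 30 to 45 minutes. If you see anaphases, make it fresh at 10 µM.

Next time, compare five and ten minutes of citrate, with wild-type and untreated mutant brains alongside. If only the treated mutants still clump, the stickiness may be a phenotype, so record its frequency and check for anaphase bridges without colchicine. If yours is a pyridoxal kinase mutant, first stain for tubulin, since glucose lets some of its spindles survive colchicine, which could keep chromosomes bunched. If spindles persist, include 1.7 mM tyrosine throughout the incubation in all groups, which partly restores the arrest.

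The tiny fourth chromosomes often hide even in good spreads, so six clear large chromosomes are enough for scoring breaks.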